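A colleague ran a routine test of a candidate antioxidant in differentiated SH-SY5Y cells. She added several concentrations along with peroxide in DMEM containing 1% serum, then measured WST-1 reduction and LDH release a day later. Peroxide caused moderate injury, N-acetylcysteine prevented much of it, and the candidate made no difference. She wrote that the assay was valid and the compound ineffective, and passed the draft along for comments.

Most people would next try pretreatment or a higher dose. Both leave the cells in DMEM with 1% serum, which may itself be hiding the effect, and a higher dose risks toxicity. Her control offers no reassurance on this point, since N-acetylcysteine also rescues under conditions where a medium-sensitive protectant fails.

She should first repeat the co-treatment with a second set of cells, changed the previous day into phenol red-free, serum-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics. Each medium needs its own compound toxicity check and peroxide titration. Matching the injury matters, because Neurobasal cultures may lose around twice as much viability and so have more room for rescue. She should use tightly spaced concentrations, retain 1 mM N-acetylcysteine, and test for a compound-by-medium interaction.

Medium dependence here is documented only thinly, so 5 µM carnosic acid belongs on the plates to show whether she can reproduce it. Her candidate may still fail. For now, the draft should say "no protection detected in this medium at this injury level."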